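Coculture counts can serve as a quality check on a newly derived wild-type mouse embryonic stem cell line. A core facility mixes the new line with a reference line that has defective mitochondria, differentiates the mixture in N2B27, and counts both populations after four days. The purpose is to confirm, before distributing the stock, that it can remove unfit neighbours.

Run this check at about 20,000 total cells/cm², renewing medium containing 0.2 mM proline daily. Heavy seeding looks more stringent but can make a good stock fail. Killing requires extracellular proline to silence the stress response that sustains defective cells, and crowding probably drains the supply. Score the reference line as 1 − (fold expansion mixed / fold expansion alone), at equal total density. If the score is low, plate fewer cells before rejecting the stock. Findings vary between laboratories, so verify the trend with twofold density steps.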